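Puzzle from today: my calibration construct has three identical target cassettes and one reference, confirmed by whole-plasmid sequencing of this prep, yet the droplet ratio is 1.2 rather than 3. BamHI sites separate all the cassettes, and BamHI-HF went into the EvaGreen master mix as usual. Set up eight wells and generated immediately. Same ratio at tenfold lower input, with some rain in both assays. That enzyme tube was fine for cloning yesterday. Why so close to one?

Most likely the plasmid was barely cut before partitioning. Linked cassettes share a droplet and count once, giving a ratio near one regardless of dilution. Your enzyme is probably fine, but BamHI-HF can cut poorly in QX200 EvaGreen Supermix at room temperature, even given 15 minutes.

Compare these with your usual setup:

- Predigest 100 to 200 ng with 10 to 20 units of BamHI-HF in CutSmart for an hour at 37 °C. Check some on a gel, then dilute for ddPCR. I'd expect a ratio near three and less rain, since supercoiled templates amplify unevenly.
- Hold the complete mix for 15 to 30 minutes at 37 °C before generating. Confirm cutting on a gel using a parallel reaction with about 140 ng of plasmid, beside uncut and predigested controls. Check that warming adds no positives to your blanks.

If fully cut DNA still reads low, run an annealing gradient and check that your threshold isn't excluding target rain.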